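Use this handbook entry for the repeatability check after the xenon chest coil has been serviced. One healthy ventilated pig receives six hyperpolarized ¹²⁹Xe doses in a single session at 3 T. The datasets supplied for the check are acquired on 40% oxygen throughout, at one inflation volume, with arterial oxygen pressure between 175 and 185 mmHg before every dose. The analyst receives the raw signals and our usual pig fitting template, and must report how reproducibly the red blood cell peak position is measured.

Treat the six spectra as ordinary replicates and report their mean and scatter.

1. Read the blood gas log first. Oxygen matters when it differs between scans, because the pig red cell shift appears to decline with arterial oxygen pressure even in saturated blood, by around 2 ppm from 40% to 100% oxygen. Such data need a pig calibration against pressure. Here pressure stays within a 10 mmHg window, worth only about 0.1 ppm from end to end, so proceed without an oxygen term.
2. Inspect each raw signal for a failed dose or an interrupted breath-hold. Record any exclusion before looking at the shifts, so that the result cannot influence the choice.
3. Fit all spectra in the time domain with the pig template, using Lorentzian gas and red cell lines and a Voigt membrane line. Identical settings keep analyst choices from adding variation. Check the residuals and make sure that no estimate rests on a bound, which would make the scatter look falsely small.
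4. Express both dissolved peaks relative to the gas peak, and list their separation. Movement common to both points toward the reference, which helps in tracing a fault.
5. Plot the red cell shift in acquisition order. A steady trend deserves investigation, because a single summary of scatter would hide it.
6. Calculate the mean and sample standard deviation. Multiply the standard deviation by 2.77 to obtain the repeatability coefficient, the difference that two repeat scans should stay within about 95% of the time. State that six scans give only a rough estimate.
7. Compare the result with the laboratory's acceptance limit, and release the coil if it passes. If it fails, examine signal strength, shimming and coil connections. File the oxygen setting and blood gases with the report so that the next check can match them.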